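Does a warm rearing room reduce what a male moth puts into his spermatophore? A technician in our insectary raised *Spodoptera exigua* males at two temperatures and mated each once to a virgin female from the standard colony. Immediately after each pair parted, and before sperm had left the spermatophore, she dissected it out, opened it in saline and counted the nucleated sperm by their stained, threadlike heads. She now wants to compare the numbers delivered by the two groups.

Counts like these arise when a male packages sperm into a spermatophore that he builds inside his mate. The structure is bathed in her secretions, and some may remain after dissection. That matters when an extract is used to identify male proteins or to ask which sex supplies a protease. In this species, the remedy is to take the female away after five minutes of coupling and let the male finish the spermatophore externally.

The technician, however, counted sperm, and her females were virgins. Every sperm must have come from the one male, and no amount of female protein can add to the total. A full mating is also the proper way to measure what he actually delivers.

She should go ahead with her data. For each male, multiply the mean count per well-mixed aliquot by the total suspension volume divided by the aliquot volume. Compare the groups with one total per male, accounting for rearing batch, and report the difference with its confidence interval. Failed matings should be reported separately.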